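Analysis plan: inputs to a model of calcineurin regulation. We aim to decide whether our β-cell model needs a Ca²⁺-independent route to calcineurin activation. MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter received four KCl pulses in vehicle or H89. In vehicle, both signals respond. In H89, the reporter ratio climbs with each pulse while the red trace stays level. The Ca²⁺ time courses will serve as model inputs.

A Ca²⁺-dependent enzyme is responding beside a flat Ca²⁺ trace, which puts the detection limit in doubt. RCaMP's micromolar affinity can hide spikes that persist under H89.

Before fitting, we will co-express high-affinity YC-Nano50 with RCaMP in sister dishes, omitting the spectrally overlapping calcineurin reporter. These will receive identical pulses with and without H89. Reversible, pulse-locked yellow/cyan rises exceeding buffer-only responses will count as spikes. If they persist, the model will retain a pulsed Ca²⁺ input of uncertain amplitude, and these data will not justify a Ca²⁺-independent route.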